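Why might a protein fail a test that it ought to pass? A lipid anchor normally draws its protein into a detergent layer. Aggregated proteins partly stay in the water, probably because their anchors are buried, and so seem to have none. Unfolding them with guanidine corrects this.

Similarly, a histidine tag should hold a protein on a nickel column, yet fusions with positively charged peptides often run through, possibly with the tag concealed. Overnight incubation with mild detergent improves capture. Both tests need an exposed handle.

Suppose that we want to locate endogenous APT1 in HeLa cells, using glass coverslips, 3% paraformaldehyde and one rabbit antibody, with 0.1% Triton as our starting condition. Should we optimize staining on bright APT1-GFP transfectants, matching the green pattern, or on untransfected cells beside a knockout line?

Here too, detection rests on one site, and a covered site reads as missing protein. The handle is the antibody's epitope, probably masked in fixed cells, so conditions adequate for transfectants may show nothing at native levels. Separately, the fusion's Golgi and plasma membrane pattern appears to come from its tag.

Choose the untransfected cells. Mild detergent, useful for the column, is unlikely to suffice. Replace Triton with 5% SDS in Tris-EDTA, pH 9.0, for 30 minutes, then heat at 95°C for 5 minutes. This can reveal mainly mitochondrial APT1. Laboratories' results are mixed, so run both treatments and keep the one whose signal disappears in the knockout.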